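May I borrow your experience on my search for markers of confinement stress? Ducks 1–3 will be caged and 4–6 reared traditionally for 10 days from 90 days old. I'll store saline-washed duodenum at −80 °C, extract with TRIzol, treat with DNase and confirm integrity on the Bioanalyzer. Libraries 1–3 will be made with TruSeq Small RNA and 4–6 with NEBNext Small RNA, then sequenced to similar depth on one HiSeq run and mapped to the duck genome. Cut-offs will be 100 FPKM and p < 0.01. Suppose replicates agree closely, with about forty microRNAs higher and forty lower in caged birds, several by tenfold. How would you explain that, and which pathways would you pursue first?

Small RNA libraries depend on ligating adapters to each microRNA, and ligation efficiency varies with how that RNA and adapter fold together. TruSeq and NEBNext differ in adapters and reaction conditions, so they can recover the same microRNA very differently, sometimes by tenfold or more. That bias would largely cancel if all six birds shared a kit, but here the kit changes exactly where the housing does.

So I'd expect dozens of differences in both directions even if caging did nothing. Does close replication help? No, because the bias is reproducible, which just makes the p-values smaller. Sharing a sequencing run comes too late, and neither FPKM nor batch correction can separate kit from housing. Real stress responses may be in your list, but you couldn't tell which they are.

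I wouldn't pursue any pathways from it. Make all six libraries together with one kit, or remake them from stored RNA if you've started. Then analyse raw counts with DESeq2 or edgeR, confirm candidates by RT-qPCR, and let those choose your pathways.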